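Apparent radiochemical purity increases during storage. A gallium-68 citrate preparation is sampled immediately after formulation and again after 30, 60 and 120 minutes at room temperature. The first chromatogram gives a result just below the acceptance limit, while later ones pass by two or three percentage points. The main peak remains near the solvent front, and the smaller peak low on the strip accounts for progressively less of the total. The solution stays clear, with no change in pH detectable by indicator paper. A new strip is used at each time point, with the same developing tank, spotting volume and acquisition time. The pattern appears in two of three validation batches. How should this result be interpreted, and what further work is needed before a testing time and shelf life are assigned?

The likeliest explanation is that complexation is still finishing after formulation, with citrate slowly taking up hydrolysed gallium. Small differences in mixing, citrate concentration or pH could explain why only two batches show it, and neither a clear solution nor indicator paper excludes this. Treat the initial failures as real until shown otherwise.

The main alternative is detector dead time. Counts lost from the intense main peak inflate the impurity percentage, and the effect fades as activity falls to 29% at 120 minutes. Excessive background subtraction can likewise erase a weak late peak. Less likely, the first strip ran in an unequilibrated tank or its spot dried differently.

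The quickest check is to keep the first strip and rescan it at each time point with fixed regions. Decay cannot change its true proportions, so improvement indicates a counting problem. Correct that by working within the verified linear range and counting later strips for longer. If the rescans agree while fresh samples improve, repeat with a fully equilibrated tank, fresh solvent and standardised spotting. A trend that survives points to the vial.

In that case, measure pH with a meter and review the citrate amount and order of addition, making sure that gallium meets citrate before neutralisation. If process changes don't remove the lag, specify a minimum hold, remembering that 30 minutes costs 26% of the activity.

Whatever the cause, check specificity with eluate and a citrate-free control at matching pH. On paper in aqueous acetate, some free gallium can run with the product and inflate purity, though not in every lab. If your controls show this, switch to iTLC-SG and repeat them.

With the process and method fixed, test three consecutive batches in replicate at 0, 10, 20, 30, 60 and 120 minutes, including the highest intended activity concentration. Set testing and earliest use at the first point where all pass by more than the method's variability. Shelf life can extend only to the last tested time at which all specifications are met, and routine batches should never simply be retested until they pass.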